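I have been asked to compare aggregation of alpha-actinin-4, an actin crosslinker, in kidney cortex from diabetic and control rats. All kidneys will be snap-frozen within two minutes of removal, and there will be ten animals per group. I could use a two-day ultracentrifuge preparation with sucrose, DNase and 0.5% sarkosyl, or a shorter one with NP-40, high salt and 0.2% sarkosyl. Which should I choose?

Unequal degradation during collection is the obvious worry, but prompt, identical freezing takes care of that.

What bothers me more is treating everything that sinks as one substance. When a readout accepts material from several sources, it inflates the one I name it after, especially if that one is scarce. Yeast microscopists meet this when they total a stain for trimmed DNA ends: the stained protein also forms unexplained clumps, even in cells that cannot trim.

My second source would be healthy actinin attached to filaments. It would inflate both groups, and if diabetes loosens that attachment, I could report less aggregation where there is more. For TRIOBP-1 in brain, the mild pellet can drop by half while aggregates become commoner, probably through loss of actin-bound protein. That evidence is narrow, so kidney needs its own check.

I'll take the longer route, because a pellet washed with salt and 0.2% sarkosyl may chiefly report the functional pool. After cold Triton lysis, I'll wash twice in 1.6 M sucrose with Triton, incubate for 16 hours in 1 M NaCl with DNase, rinse, and wash twice in 0.5% sarkosyl. Those spins will be at 130,000 × g for 45 minutes. Since harsh washes also cost real aggregates, I'll adjust them on spare tissue until actin is undetectable and a known aggregate still comes through.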